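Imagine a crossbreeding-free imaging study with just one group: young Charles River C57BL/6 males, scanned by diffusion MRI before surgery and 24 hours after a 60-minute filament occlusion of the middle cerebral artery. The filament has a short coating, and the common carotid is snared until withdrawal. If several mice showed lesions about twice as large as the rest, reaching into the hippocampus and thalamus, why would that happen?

That pattern indicates additional infarction in the posterior cerebral artery territory. The carotid supplies this region past a short filament, and even a temporary snare interrupts that supply. Why only some mice are affected is unsettled. They may lack a connection to the basilar artery, or filament depth or clot may decide it. Findings vary between labs, so confirm the pattern by scoring your scans blind. Then randomize a pilot against surgery with the carotid open, a 1.5 mm coating and a temporary pterygopalatine tie to preserve deep ischemia. Switch if these infarcts become rarer and cortical flow still falls by over 80%.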